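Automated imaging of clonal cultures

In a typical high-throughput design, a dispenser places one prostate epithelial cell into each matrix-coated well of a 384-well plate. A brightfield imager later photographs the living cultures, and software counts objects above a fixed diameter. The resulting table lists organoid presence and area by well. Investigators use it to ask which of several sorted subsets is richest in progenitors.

Whether a clone is detected depends on its size, for a camera as for the eye. A uniform diameter threshold thus removes more progenitors from subsets that form small clones, and can produce a highly reproducible but false ranking. Lowering it helps only so far, since an image cannot show whether a few cells retain colony-forming ability.

The remedy is a functional second readout. Each well, including every one the software calls negative, is dissociated and transferred to a separate adherent colony culture suited to all the subsets. Negative wells and small clones are plated whole, while large clones are diluted.

Two quantities are then reported. Frequency is the share of assayed wells that give epithelial colonies. Output is a positive well's colony count divided by the fraction transferred, summarized by its median and distribution.

Imaging calls should be tabulated against colony results for each subset. Imaging alone is adequate only when nearly all detected objects, and almost no negative wells, yield colonies in every subset. Until that is established locally, the instrument's result should be labeled visible organoid formation.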